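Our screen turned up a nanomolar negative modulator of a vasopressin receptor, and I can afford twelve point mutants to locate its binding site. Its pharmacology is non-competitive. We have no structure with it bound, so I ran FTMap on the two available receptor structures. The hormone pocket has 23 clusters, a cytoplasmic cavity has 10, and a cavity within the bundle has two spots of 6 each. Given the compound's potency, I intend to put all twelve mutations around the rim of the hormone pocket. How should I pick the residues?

That allocation could miss the site entirely. Nanomolar binding in a GPCR does not require the 16-cluster hot spot associated with druggable soluble proteins, so both weaker cavities remain plausible.

Settle the candidate sites before choosing residues. Remap just the seven-helix domains, with side chains completed, using FTSite alongside FTMap. A top-three placing from either program, in either structure, earns a pocket some mutants. If your two sixes share a cavity and lie within about 5 Å, rerank them as twelve, bearing in mind that such merging rests on scattered examples. Superimpose resolved ligands and lipids to recognize their sites. As a control, see whether a related receptor yields a shortlisted hot spot within 5 Å of its known modulator, and admit more ranks if necessary.

Then divide the mutants among the qualifying pockets, choosing side chains that contact the most probes. Verify expression and hormone response before interpreting lost modulation. If every mutant is silent, consider a pocket that opens only upon binding, or a membrane-facing site, which these programs cannot reliably detect.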